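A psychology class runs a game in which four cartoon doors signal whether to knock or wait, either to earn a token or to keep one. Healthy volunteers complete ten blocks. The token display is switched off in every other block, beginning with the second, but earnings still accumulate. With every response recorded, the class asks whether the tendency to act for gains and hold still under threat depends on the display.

With the display off, the doors keep their learned value while actions lose their visible consequences.

**1. What should the class predict?**

It should predict more Pavlovian bias, although removing outcomes might seem to remove its source. Knocking tends to decline chiefly at doors threatening loss. An increase of roughly two fifths is a provisional guide, which the class should test.

**2. How should it measure the change?**

For each volunteer and block, combine accuracies as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), where go means knocking. Compare display-off with display-on scores within volunteers, adjusting for block number. Report all four accuracies too. Total accuracy is a poor substitute, because gains in correct waiting can outweigh missed knocks, raising the total while bias grows.

**3. Would a higher score prove stronger Pavlovian influence?**

No. Feeling less in control could strengthen that influence, but general caution could produce the same pattern if go-to-win remains almost perfect. A trial-level logistic refit checks dependence on the percentage scale, and control ratings would help probe the cause.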